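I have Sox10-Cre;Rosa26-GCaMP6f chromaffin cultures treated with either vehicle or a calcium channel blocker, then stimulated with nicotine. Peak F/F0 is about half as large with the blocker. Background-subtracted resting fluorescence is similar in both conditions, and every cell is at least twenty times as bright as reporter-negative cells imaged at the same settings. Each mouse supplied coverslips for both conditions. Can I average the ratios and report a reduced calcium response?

Yes. The time to distrust this ratio is when cells are barely fluorescent. That happens with patchy drivers such as TH-Cre, even on a Rosa26 reporter, where dim chromaffin cells can show normal kinetics but ratios around a seventh of their neighbors'. The likely, though unconfirmed, reason is that autofluorescence supplies most of the denominator.

Your dimmest cells are twenty times as bright as reporter-negative ones, so GCaMP supplies at least 95% of their baseline. The measured rise above baseline is scaled by that fraction, meaning that you lose about 5% at most. This cannot explain a halving, and it affects both conditions similarly. Such consistent labeling also fits your use of Sox10-Cre. The matching baselines give you no reason to suspect a shift in resting calcium either.

Go ahead and average peak F/F0 for each mouse and condition, make a paired comparison across mice, and give the effect with its confidence interval. You do not need brightness groups or another driver. Report that the blocker reduced the nicotine-evoked calcium signal.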